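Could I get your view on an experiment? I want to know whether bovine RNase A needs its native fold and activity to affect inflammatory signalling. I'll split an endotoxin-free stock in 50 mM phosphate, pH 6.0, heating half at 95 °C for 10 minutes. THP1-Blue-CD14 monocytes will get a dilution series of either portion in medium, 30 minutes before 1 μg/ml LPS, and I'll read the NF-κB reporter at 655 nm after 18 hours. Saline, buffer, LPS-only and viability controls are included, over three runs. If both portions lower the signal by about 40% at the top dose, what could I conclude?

RNase A is a small, very stable protein held together by four disulfide bonds. It unfolds at a little over 60 °C, so it will certainly be unfolded at 95 °C, but with the disulfides intact it refolds readily on cooling. That is why people can boil RNase A stocks to destroy contaminating DNase and still have working RNase.

So would your treatment damage it permanently? That takes chemical changes such as deamidation and disulfide scrambling, which are favoured by long heating and alkaline pH. Ten minutes at pH 6.0 with no reducing agent should spoil only part of it. I would expect most to be folded and active again by the time it reaches the cells, and a modest loss could easily go unseen in a dilution series.

That means both sets of wells would receive largely native enzyme, and matching 40% reductions are what you would expect whether or not fold and activity matter. Provided viability and the buffer controls look fine, you could conclude that the preparation lowers the LPS-induced reporter signal, but nothing about its need for structure or catalysis.

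I would replace the heated portion with reduced and alkylated RNase A, buffer-exchanged alongside a mock-treated sample. To separate catalysis from fold, add a folded but inactive version, such as the H12A mutant. Assay each on RNA before dosing, and recheck endotoxin after the extra handling.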